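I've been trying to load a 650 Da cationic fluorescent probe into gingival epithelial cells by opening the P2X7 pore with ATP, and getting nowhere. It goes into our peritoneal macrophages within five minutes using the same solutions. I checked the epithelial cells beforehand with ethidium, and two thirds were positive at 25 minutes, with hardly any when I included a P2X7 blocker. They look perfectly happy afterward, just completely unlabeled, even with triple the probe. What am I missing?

Your epithelial cells probably have working P2X7 but too little permeability for a probe this large. Ethidium uptake alone doesn't establish the large pore, because its cation is only about 314 Da and can enter cells that exclude larger dyes. A 25-minute endpoint can also hide slow entry. At 650 Da, entry can be far slower or absent, so tripling the concentration may achieve little. Macrophages have abundant P2X7 and may use additional uptake routes.

Ethidium also brightens and stays trapped on binding DNA, so a second possibility is that a little probe enters but is washed or pumped out.

- Compare ethidium with TO-PRO-3 (417 Da cation) in parallel wells of both cell types, recording onset times over 25 minutes and ignoring shedding cells. YO-PRO-1 (375 Da cation) or propidium (415 Da cation) can substitute for TO-PRO-3. If only the macrophages admit the larger dye, that supports a size or charge restriction in the epithelial cells, especially if their ethidium uptake also starts later.
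- To distinguish slow entry from exclusion, try 3 to 5 mM pH-adjusted ATP or 300 µM BzATP for 30 minutes at 37°C in magnesium-free, low-calcium KCl buffer. Include your blocker control and recheck viability.
- Image by confocal before washing. If the signal is there and then vanishes, close the pores with magnesium-containing medium before removing the probe.
- Confirm that the blocker prevents probe loading in macrophages, since pinocytosis could make them a misleading positive control.

If one optimized attempt fails, I would switch to glass bead loading, electroporation or reversible streptolysin O permeabilization. Beads are the simplest for adherent cells. If entry must be through P2X7, try overexpressing the full-length receptor.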